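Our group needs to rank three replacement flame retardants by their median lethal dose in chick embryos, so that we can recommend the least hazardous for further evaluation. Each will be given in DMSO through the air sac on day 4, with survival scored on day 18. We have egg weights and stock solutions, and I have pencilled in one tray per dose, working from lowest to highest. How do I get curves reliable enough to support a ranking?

Seal every egg and place it horizontally straight after its injection, before you handle another. Your ranking depends on this because no curve fit can separate chemical deaths from handling deaths when the two vary together. If you fill a tray and then seal it, its eggs stand for minutes, which reportedly is enough to kill additional embryos. The suspected cause is concentrated solvent reaching the embryo as it floats beneath the air sac. A slow tray could make a safer candidate look worse.

Run the work as follows.

1. Keep eggs on their sides from the start, at 37.5°C and 60% humidity.
2. Pilot the technique with DMSO-only and uninjected eggs. The upright penalty has not been measured under controlled conditions, so your own baseline matters. Vehicle mortality well above roughly 10% calls for checking delays and torn membranes, followed by trying less volume.
3. Candle the main batch, mark air sacs and randomise viable eggs. Replace your ascending tray order with one that interleaves compounds, doses and controls.
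4. Prepare solutions using concentration (µg/µl) = dose (µg/g) × egg mass (g) ÷ 20 µl. Finish labelling, melt the paraffin and position a rack that supports eggs lying down.
5. Take one egg, disinfect and drill the blunt end, and pipette 20 µl onto the unbroken inner membrane.
6. Close the hole and lay the egg down within seconds. Then log it, including any delay.
7. Continue horizontal incubation in randomly assigned positions, turning every six hours, with no standing period first.
8. Fit mortality against log dose, allowing for background deaths, and compare the median lethal doses with their confidence intervals.
9. Measure each compound in plasma or tissue from a few embryos at every dose. A candidate that crosses the membrane poorly could appear safest simply because little of it arrived.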